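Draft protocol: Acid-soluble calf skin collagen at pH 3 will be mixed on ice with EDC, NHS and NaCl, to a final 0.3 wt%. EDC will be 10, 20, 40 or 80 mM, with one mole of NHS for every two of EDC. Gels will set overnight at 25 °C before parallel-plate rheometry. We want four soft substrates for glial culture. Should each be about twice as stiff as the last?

Comments: That forecast treats output as proportional to input. Network formation generally has a minimum dose and an upper limit, and with paired reagents, regular behaviour in between may hold only at certain proportions.

Your proportion is 0.5, at which directly gelled tilapia collagen loses linearity. Since nobody knows why, it is uncertain whether calf collagen will follow, but I would not expect neat doublings. You could get uneven steps and an unusable first gel. Tilapia does respond steadily at 0.1, covering about 150–1,500 Pa between 22 and 100 mM EDC before reaching a plateau, although 10 mM is insufficient for a stable gel. Use that as a starting point to be tested.

1. Set NHS:EDC to 0.1, and cast gels at 22, 50 and 100 mM EDC.
2. Cast the same doses at 0.5 once, to see whether the ratio matters for calf collagen.
3. Keep NaCl constant, and continue to add no neutralizing buffer.
4. Measure at 37 °C after 24 hours, checking that storage modulus exceeds loss modulus throughout a frequency sweep.
5. If the 0.1 series rises regularly, choose your four doses by interpolating between adjacent measurements.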